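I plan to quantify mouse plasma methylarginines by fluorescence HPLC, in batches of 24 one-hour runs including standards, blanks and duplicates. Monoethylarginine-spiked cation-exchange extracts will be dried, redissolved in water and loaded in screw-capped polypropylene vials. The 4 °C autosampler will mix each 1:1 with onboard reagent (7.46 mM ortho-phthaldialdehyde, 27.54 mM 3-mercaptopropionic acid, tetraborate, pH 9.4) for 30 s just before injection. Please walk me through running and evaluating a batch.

The last vial waits about 24 hours, so could it read low? Methylarginines are stable in water at 4 °C for that long, and the reagent is in large excess, with ample thiol to tolerate slight oxidation. The unstable fluorescent derivatives are made fresh with identical timing, and monoethylarginine corrects shared response changes. Run position should therefore not matter.

Equilibrate the column, inject a blank and calibrators, then run the samples. Confirm clean blanks, consistent internal standard areas and resolved ADMA and SDMA peaks. Read analyte-to-monoethylarginine area ratios against the calibration line, and report the means of duplicates agreeing within roughly 10%. One calibration serves the whole batch.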